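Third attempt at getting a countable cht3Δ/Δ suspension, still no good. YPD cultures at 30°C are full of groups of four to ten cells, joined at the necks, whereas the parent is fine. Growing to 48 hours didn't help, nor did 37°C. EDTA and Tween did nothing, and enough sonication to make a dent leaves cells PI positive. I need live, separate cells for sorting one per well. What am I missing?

I'd change how you grow them. Cht3 digests the chitin septum between mother and daughter, so your cells are joined by cell wall. EDTA and Tween can't loosen that, and sonication tears it. But the defect depends on growth conditions, and on nutrient-poor Winge agar the mutant can separate normally.

Streak both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) and grow at 30°C for 24 hours. Restreak on fresh Winge for 14 hours at 30°C, then collect straight into PBS. Don't subculture in broth or substitute liquid Winge, which can induce filaments. Separation isn't guaranteed, so check a few hundred particles for mostly singles and budding pairs.

If chains persist or you need broth-grown cells, add chitinase back. Wash a fresh culture and resuspend at about OD 1 in 50 mM phosphate buffer, pH 6. Try Streptomyces or Trichoderma chitinase at 0.1, 0.5 and 1 U/ml, rotating at 25 to 30°C, alongside a buffer control. Check at 30 minutes, one hour and three hours, after firm pipetting, and take the mildest treatment giving mostly singles with few PI positives. Preparations can contain glucanase or protease, so add 1 M sorbitol if cells lyse. If the necks weaken but hold, a few seconds of low-power sonication may finish the job.

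If that fails, try the other enzyme source, or filter-sterilised supernatant from a parent culture, which contains secreted Cht3. Concentrating it about tenfold on a 10 kDa spin filter should improve the odds. Avoid Zymolyase, which attacks the whole wall. Should nothing work, stain with calcofluor white. Complete septa point to incomplete digestion, whereas open necks suggest a cytokinesis defect that chitinase won't fix, and I'd check an independent isolate.

Either way, wash, pass through a 35 to 40 µm strainer and sort promptly, because chains will reform once growth resumes in YPD. Use a 100 µm nozzle and single-cell mode, gating on pulse width and PI exclusion. Sort a few hundred events onto a slide first to confirm they're singles. Treat the parent identically and compare the fraction of wells that grow, since PI exclusion doesn't guarantee recovery.

You don't need complete separation, as even 10% singles will fill plates easily. The fallback is to sort the rare natural singles, accepting that they may be unrepresentative, or use a micromanipulator. If you only need clones, one chain per well usually serves, because its cells share a founder.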